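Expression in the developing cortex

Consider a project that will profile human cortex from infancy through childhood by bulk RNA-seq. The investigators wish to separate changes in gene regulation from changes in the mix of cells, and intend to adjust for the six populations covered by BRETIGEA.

An estimator returns scores even from incoherent markers. BRETIGEA's oligodendrocyte progenitor markers are incoherent in aged cortex, correlating near 0.1, but young tissue needs its own assessment.

Calculate median pairwise Pearson correlations for each population's top 100 markers and for expression-matched random genes. Then correlate 100 composition estimates, each using 25 markers randomly chosen from each population's top 250. Retain progenitors when their markers reach roughly 0.4, well above random, and their estimates are as steady as the others. Otherwise, leave them out.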